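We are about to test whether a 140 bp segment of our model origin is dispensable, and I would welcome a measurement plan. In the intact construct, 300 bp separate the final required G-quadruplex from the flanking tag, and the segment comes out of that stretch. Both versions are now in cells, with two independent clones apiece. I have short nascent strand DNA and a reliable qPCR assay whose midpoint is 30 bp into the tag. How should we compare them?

Using one assay for both is standard, but your deletion brings it from 330 to 190 bp from the motif. Sampling nearer the nascent strand peak can inflate signal and hide a real loss. Keep that assay for the intact origin, and centre another 170 bp into the tag for the deletion, since 160 plus 170 restores 330 bp. Calibrate each on its line's genomic DNA and normalize to an endogenous origin. The bias may approach twofold, but evidence is sparse, so run both assays on both constructs and plot signal against distance to check.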